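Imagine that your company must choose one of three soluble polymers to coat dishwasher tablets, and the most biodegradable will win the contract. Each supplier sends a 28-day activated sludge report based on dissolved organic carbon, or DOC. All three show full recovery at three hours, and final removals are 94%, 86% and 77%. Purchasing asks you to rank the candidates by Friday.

These numbers come from filtering the liquid and measuring whatever carbon remains. Fragments that stick to sludge after the three-hour check therefore count as degraded, and your apparent winner could be the stickiest.

Tell purchasing that ranking needs another 28-day run. Measure oxygen uptake and DOC together in replicate sealed bottles, with 100–500 mg/L sludge at 2.5–4 mg per mg test carbon. Rank by blank-corrected uptake divided by theoretical oxygen demand. Distrust any candidate whose oxygen result is below 60% and far behind its DOC removal.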